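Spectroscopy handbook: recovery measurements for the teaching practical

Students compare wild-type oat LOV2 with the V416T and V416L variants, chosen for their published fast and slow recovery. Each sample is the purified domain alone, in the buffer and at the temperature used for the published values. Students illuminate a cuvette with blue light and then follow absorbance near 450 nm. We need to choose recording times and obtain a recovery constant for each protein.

Recovery mutations need extra screening when LOV2 cages an enzyme. There they can raise dark activity and change shutoff much less than expected, although reports are mixed and each fusion needs its own check. These samples have no attached enzyme, and the students measure the same flavin recovery that the published values describe. Use those values and proceed normally.

1. Record a spectrum of each dark-adapted sample, which gives the level to which absorbance should return.
2. Illuminate until absorbance stops falling, so that the recovery signal is as large as possible.
3. Record for about five published time constants, taking at least ten readings per time constant. This captures both the rise and the plateau. Keep the measuring beam dim so that it does not reactivate the protein.
4. Fit A(t) = A∞ − ΔA·exp(−kt), and report 1/k as the recovery time. Inspect the residuals to confirm that one exponential is adequate.
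5. Compare the result directly with the literature, noting the cuvette temperature because recovery speeds up with warming.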